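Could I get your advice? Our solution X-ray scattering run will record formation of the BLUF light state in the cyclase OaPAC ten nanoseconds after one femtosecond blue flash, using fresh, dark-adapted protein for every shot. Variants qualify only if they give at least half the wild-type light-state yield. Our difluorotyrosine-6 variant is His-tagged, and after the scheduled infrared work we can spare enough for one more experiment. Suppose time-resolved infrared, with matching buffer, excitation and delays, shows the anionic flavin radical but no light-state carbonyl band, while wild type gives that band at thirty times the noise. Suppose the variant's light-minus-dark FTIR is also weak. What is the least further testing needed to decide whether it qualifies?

We can start with the size of the signal a qualifying variant would give. Wild type stands at thirty times the noise, so half its yield should stand at about fifteen. An undetected band is below roughly three, putting our variant at no more than a tenth of wild type. Any objection has to recover a factor of five.

Could we simply have failed to excite it? Poor flavin loading or damaged protein would shrink the signals, but the anionic radical shows that flavin absorbs the flash and accepts an electron, and the initial bleach already gives us a scale for the excited population. Making the radical does not guarantee the hydrogen-bond rearrangement that follows, particularly when fluorination has changed the tyrosine's acidity. Could the band have moved? It belongs to the flavin carbonyl, so we might expect a modest shift, but we would see that in the spectrum, and a fivefold loss of intensity is implausible.

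Then we have the timescales. The variant might reach a light state over microseconds, or accumulate one under continuous illumination despite a tiny yield per photon. Equally, its FTIR difference could be weak because recovery is fast, so that result alone would settle little. But our scattering experiment gives fresh protein one flash and ten nanoseconds. Neither slow formation nor accumulation can contribute, and a state that has already decayed is no use to us either. The time-resolved infrared matches the conditions we care about.

We could spend the remaining protein on a cyclase assay or a visible spectrum under steady light, but even a positive result would leave that early yield unchanged. Removing the His tag is similarly hard to justify, since it is unlikely to control chemistry inside the flavin pocket.

We need no further testing. On those results the variant does not qualify, and we can be very confident that its yield at ten nanoseconds is well below half that of wild type. We leave it out of the scattering run and keep the spare protein.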